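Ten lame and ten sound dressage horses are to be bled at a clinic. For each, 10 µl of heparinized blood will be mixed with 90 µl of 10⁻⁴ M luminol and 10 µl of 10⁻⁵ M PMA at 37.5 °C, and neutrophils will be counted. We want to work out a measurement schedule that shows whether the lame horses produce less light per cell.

Light tracks ongoing oxidant production, so the signal is approximately L(t) = N × a(t), where N is neutrophil number and a(t) is activity per cell. The largest observed L/N equals the true peak activity only if recording outlasts the rise. At this PMA concentration, about 0.9 µM, horse blood rises for roughly 50–60 minutes, against 10–15 in several other mammals. Stopping at 30 therefore underestimates the peak and confounds speed with strength. Allowing another half-hour for decline gives the schedule: read every 5 minutes for at least 90. Because this timing is provisional, pilot several horses and extend unless their curves fall.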